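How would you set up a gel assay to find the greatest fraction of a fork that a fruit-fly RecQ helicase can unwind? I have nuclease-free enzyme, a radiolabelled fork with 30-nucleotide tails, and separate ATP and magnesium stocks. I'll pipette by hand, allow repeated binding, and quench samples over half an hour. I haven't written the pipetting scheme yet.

Best answer: People usually fret about degradation masquerading as unwinding, but your nuclease-free preparation takes care of that. The open issue is that pipetting by hand usually leaves the enzyme with one substrate until you add the other. Enzymes can be affected by that interval, so a supposed maximum may belong to the recipe as much as to the protein.

By convention, you would bind helicase to fork and add ATP last. For the yeast RecQ-family enzyme Hrq1, this can roughly halve the plateau, giving about 30% where preincubation with ATP gives about 70%, even with purified monomer. With no established mechanism, we can't say whether a fly enzyme will follow suit. If it does, you would understate its capacity and perhaps blame poor processivity.

Write two schemes and let them settle it. In one, incubate enzyme with fork for five minutes and start with ATP. In the other, incubate enzyme with ATP and magnesium for five minutes and start with fork. Use one temperature that suits your protein and identical final concentrations, beginning with 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. Check that the wait consumes little ATP by multiplying basal kcat by the premix enzyme concentration and the time. Run both full time courses, and quote each plateau with its mixing order.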